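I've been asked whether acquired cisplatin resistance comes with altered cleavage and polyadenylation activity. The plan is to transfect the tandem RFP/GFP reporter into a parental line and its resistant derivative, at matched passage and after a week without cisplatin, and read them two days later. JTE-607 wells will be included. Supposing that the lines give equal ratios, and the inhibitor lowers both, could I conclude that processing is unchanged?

I'd be claiming that two cell populations are the same on the word of a gene that belongs to neither genome. Unintegrated genes can give similar readings in cells whose resident genes are processed differently, while remaining perfectly able to respond to a perturbation. The explanation is unknown, so I can't assume that using less DNA would help.

In my case, the inhibitor wells would show that the reporter detects inhibition within each line. They wouldn't show that it detects whatever separates resistant cells from their parents. The error would run towards no difference, and I might dismiss a real change. Masking has been seen in very few lines, so I couldn't infer a hidden difference either. Equal ratios would leave the question open.

Since transient poly(A) reporters can miss differences that appear once they are integrated, I'll move this one into piggyBac. I need three independent pools from each line, and the same for a control without the proximal site. After about two weeks of selection, I'll induce them together and compare control-corrected log2(RFP/GFP) at 48 hours. I'll also measure endogenous isoform ratios, including intronic sites, and report no detectable change only if both the pools and those genes agree.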